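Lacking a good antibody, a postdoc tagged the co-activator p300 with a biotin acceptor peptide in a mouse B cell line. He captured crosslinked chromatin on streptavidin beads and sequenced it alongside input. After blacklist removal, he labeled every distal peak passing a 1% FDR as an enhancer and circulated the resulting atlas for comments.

Released as it stands, this atlas could substantially overcount enhancers and link genes to sites that p300 never occupies. Streptavidin capture has background of its own, which input does not reproduce. As with antibody ChIP, significant calls can fall in closed chromatin, sometimes a quarter of them or more. For a co-activator these are unlikely to validate, and most are distal.

Return to the complete peak list and take the best 250 bp of each peak. Accept only windows that directly overlap DNase-sensitive DNA. A public map from primary mouse B cells at a similar stage is adequate if the line has none. Report promoter and distal losses separately, and build the atlas from the surviving distal sites.

Direct testing of excluded peaks is limited, so verify the cut in two fresh pull-downs. Run qPCR on about twelve random regions each from accepted peaks, excluded peaks, and open regions lacking peaks. Score twofold over the mean of two negative regions, after input normalization, as binding. If excluded sites pass frequently, revisit the map or the filter.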